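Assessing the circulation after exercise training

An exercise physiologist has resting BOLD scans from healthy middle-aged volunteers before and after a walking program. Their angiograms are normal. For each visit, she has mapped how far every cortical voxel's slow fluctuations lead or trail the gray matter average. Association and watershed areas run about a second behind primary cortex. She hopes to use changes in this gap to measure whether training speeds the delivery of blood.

A smaller gap would not establish faster delivery. Healthy cortical regions differ by seconds in how their vessels respond, but by only about half a second in when arterial blood reaches them. The gap is therefore best read mainly as a difference in local response timing. Similar delays occur within individual network signals, so removing the global signal is unlikely to erase it.

Published findings conflict, and she should test this reading in her volunteers. She can present a wide-field reversing checkerboard, alternating 6 seconds on with 24 seconds off, to drive visual cortex almost simultaneously. Each activated voxel's lag is the shift, within ±6 seconds, that best correlates it with the activated region's mean. After dropping unreliable peaks, she should center the stimulus and resting maps, correlate them over shared voxels, and test the Fisher-transformed values across participants. A match shows that the pattern can form without a traveling trigger.

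Because arrival and response probably covary, any claim about delivery needs a separate measurement, such as multi-delay arterial spin labeling.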